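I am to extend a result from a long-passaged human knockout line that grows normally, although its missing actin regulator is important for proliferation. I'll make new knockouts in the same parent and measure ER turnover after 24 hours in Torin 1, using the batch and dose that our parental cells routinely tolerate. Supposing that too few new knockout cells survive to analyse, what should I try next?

The obvious worry would be an overdose, but the parental cells handle this very preparation. I'm more struck by a line thriving without something it ought to need. Prolonged culture hands a population over to whichever cells bear a cost least. In HIV-infected T cell cultures, integrated viral copies decline with time, probably because cells with active virus fall behind.

My old line could likewise consist of compensated survivors. If so, the dying cells would show the true phenotype, and hunting for a healthy clone would just select compensation again.

That's unproven here, but yeast offers a warning: fresh end3Δ cells die extensively in overnight rapamycin, while a probably suppressed library strain copes. I'd first compare growth and death in old, new and parental cells, with re-expression of the gene to exclude off-target damage. If only the new knockouts are sick, and are rescued, I'd tag the protein with a degron, confirm depletion just before treatment, and image ER receptor recruitment within a few hours, choosing the window from viability counts.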